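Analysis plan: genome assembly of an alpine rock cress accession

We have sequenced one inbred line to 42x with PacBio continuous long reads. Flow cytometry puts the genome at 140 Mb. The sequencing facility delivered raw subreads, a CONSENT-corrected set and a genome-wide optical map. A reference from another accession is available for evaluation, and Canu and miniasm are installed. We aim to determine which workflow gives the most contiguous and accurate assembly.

**Inputs.** Canu will receive raw subreads and perform its own correction. Sharing the facility's corrected set between assemblers looks efficient, but at this genome size it can lower Canu's NGA50 by a factor of ten to thirty and lose around a third of the sequence, even while miniasm does well.

**Assembly and selection.**

1. Build three candidates: Canu from raw reads, miniasm from CONSENT reads, and miniasm from raw reads followed by polishing. The third is needed because correction can also break up miniasm contigs. Polishing is required because miniasm retains read errors.
2. Use the full real dataset throughout. A small test genome can mask incompatibility, and simulated reads can reverse the assemblers' ranking.
3. Record NGA50, misassemblies and base accuracy. Divide both total length and length in contigs over 50 kb by 140 Mb. Ratios far below one indicate collapse.
4. Select on these measures, with no presumption that Canu wins. Any collapsed Canu run found to have used externally corrected input will be repeated from raw reads before tuning.

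**Map guidance for the corrected-read miniasm draft.**

1. Digest the contigs computationally and align them to the map, retaining low-scoring placements.
2. Number map fragments consecutively, keeping chromosomes separate.
3. Label each read with the fragments covered by its best contig alignment. Reads on unplaced contigs stay unlabeled.
4. Renumber within each chromosome to remove gaps from unused labels.
5. Reassemble with Kermit, which discards overlaps between reads without shared or adjacent labels. Turn off label propagation, which can cost a few percent of assembly length.

**Limits.** Real-read support for the Canu precaution is narrow, and the cause is unconfirmed. Map guidance may add around a tenth to NGA50, but that expectation assumes an error-free map. We will keep the guided assembly only if it improves on the unguided one.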